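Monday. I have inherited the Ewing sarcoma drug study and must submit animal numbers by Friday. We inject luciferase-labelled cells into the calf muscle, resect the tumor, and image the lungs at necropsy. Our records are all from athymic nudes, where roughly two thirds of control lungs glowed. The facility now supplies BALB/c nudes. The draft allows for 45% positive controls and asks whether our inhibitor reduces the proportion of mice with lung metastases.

The host strain has changed, and that 45% is just a discounted imaging rate from the old one. The luminescent fraction equals incidence multiplied by detection sensitivity, and sensitivity depends on lesion size. In BALB/c nudes, I should expect almost no glowing lungs even if 50–60% of controls carry micrometastases. Both arms could read zero whether or not the inhibitor works, however many mice I buy. Histology therefore has to be the primary endpoint from the start.

First, I will pilot about ten untreated mice, alongside athymic nudes if I can get them. All tumors will come off at 0.8–1 cm³. A longer wait for surgery will warn me that deposits may be smaller, although that link is only plausible. I cannot count on longer follow-up to restore the signal.

Next, I will image and fix every lung, however normal it looks. On evenly spaced hematoxylin and eosin sections, I will record incidence, number of foci and lesion size separately, confirming doubtful foci with a human tumor marker.

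Imaging sensitivity will be the share of histology-positive lungs that glowed. To test the histology itself, I will cut further levels from negative lungs and sample more densely if new foci appear.

For control and treated histological incidences a and b, with mean m, the number per arm for 80% power at two-sided 5% significance is:

n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

Detecting a fall from 60% to 30% takes about 42 evaluable mice per arm. I will request that provisionally, plus an allowance for losses.

These expectations rest on thin evidence, and other laboratories' results are mixed, so my pilot must confirm them for our cells. If the group insists on imaging, we need to source the old strain.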